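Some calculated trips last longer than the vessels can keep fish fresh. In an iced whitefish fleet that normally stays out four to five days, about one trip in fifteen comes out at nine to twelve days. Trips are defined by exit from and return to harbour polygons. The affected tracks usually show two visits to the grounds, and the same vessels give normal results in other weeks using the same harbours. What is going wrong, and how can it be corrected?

Almost certainly two trips are being merged because the port call between them is missed. Nine to twelve days is about two normal trips plus a turnaround. Polygons need a position inside them, and units can fall silent even where reporting in port is mandatory, so the same harbour works in other weeks.

Plot ten affected tracks, look at the positions and time gaps between the two visits to the grounds, and compare with landing dates. The likely patterns, in order, are these:

- The track approaches harbour, goes silent and resumes outbound. The unit was probably switched off or lost signal before reporting from inside the polygon. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after the gap and v is steaming speed. Split if that leaves time to land. Thresholds are local, so tune them per port against known trips.
- The track turns around near harbour with no unusual gap. A quick landing has fallen between pings. Flag approaches within one interval's steaming of port, and split where a landing record confirms the call.
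- Stationary positions cluster outside the polygon. The boat used an outer berth or another landing place, so extend the polygon or add one.
- Positions do fall inside the polygon, but the trip continues. Check for a minimum stay rule, or a cleaning step that drops zero speeds before trips are assigned, and relax or reorder it.

For a hidden call, put arrival d1/v after the last position and departure d2/v before the next. Cutting midway through the gap counts dock time as sea time.

Avoid simply enlarging every polygon, which can create false trips when boats pass by or fish nearby. Where the track is inconclusive, split using logbook return and departure times or the landing date, provided the boat could have reached that port, and mark the split as inferred. Sales notes can lag landing by a day or more. If there is no evidence of a call, leave the trip flagged rather than cutting it at a fixed length.

After rerunning, review anything over seven days and check that normal trips have stayed intact. Trip counts should rise by roughly 7%, days at sea should fall by the port time removed, and fishing hours should change little unless that time was being counted as towing.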